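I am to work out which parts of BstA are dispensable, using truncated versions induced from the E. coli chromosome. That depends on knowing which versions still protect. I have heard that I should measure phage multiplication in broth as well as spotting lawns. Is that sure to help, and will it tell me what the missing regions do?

Yes, broth measurements often reveal induced BstA protection in E. coli that spots understate, so plates alone could make me call a dispensable region essential. That doesn't guarantee a difference for each truncation. Nor would a difference reveal a region's function, since why the assays diverge remains an open question.

I need output over input titer after a 2–4 hour, low-dose infection, from three independent cultures per version, beside full-length and premature-stop controls. I'll check that induction leaves growth normal, then score every truncation both ways before calling any region essential.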